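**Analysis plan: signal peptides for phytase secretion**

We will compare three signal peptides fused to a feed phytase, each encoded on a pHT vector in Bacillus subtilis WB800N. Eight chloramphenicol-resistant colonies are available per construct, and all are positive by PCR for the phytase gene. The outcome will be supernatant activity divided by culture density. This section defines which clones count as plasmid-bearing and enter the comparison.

**Rationale.** Eligibility will depend on recovering free plasmid. The WB800N chromosome includes a pBR322 derivative bearing bla, ColE1, part of tetA, and neo-disrupted cat. Backbone PCR is consequently uninformative. A cassette that recombines there would pass our phytase PCR, and its lower dosage could be mistaken for a poor signal peptide.

**Procedure.** Restreaked candidates and untransformed host will receive lysozyme (1 mg/mL, 37 °C, 30 minutes) before minipreparation. Uncut and digested DNA will be run alongside each source construct.

**Inclusion.** A clone qualifies only if it shows free plasmid and the full predicted digest, with neither appearing in the host. For faint preparations, we will transform E. coli and digest several recovered plasmids. Such clones will be reported separately, since rare excised circles also transform.

**Follow-up.** We will repeat the extraction at harvest and report all exclusions by construct. The frequency of integration and its cost in yield are not established, so low activity alone will not be scored as integration. Passing does not exclude an additional chromosomal copy. If too few clones qualify, we will rebuild the whole panel in the remnant-free host KO7.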